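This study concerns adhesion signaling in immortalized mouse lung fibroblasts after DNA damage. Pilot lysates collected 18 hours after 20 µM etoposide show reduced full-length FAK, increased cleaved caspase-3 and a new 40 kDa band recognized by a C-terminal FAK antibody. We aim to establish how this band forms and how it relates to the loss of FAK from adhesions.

The pilot cannot distinguish cleavage from induction of FRNK, a separately transcribed protein matching FAK's C terminus, accompanied by independent FAK loss. We will first locate the internal promoter, map our antibody epitopes and choose a harvest time from a time course.

Our primary test will be whether the band forms without its supposed parent. We will treat cells carrying an upstream FAK disruption, having verified that they lack FAK and retain the FRNK unit. A band appearing there cannot be a FAK fragment. Cleavage-site mutants will wait for this result, because endogenous FRNK would appear alongside any of them.

Supporting tests will proceed as follows.

1. We will inhibit caspases with QVD-OPh and confirm that PARP cleavage is blocked. FRNK should persist.
2. We will add actinomycin D (0.2 µg/mL) or cycloheximide (5 µg/mL) with etoposide. Both should suppress FRNK, but both can alter apoptosis, so neither is decisive.
3. We will amplify FRNK's unique noncoding first exon, a FAK-only region and a shared region by RT-PCR. Induction predicts a rise, no change and a rise, respectively.
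4. We will delete the FRNK-specific noncoding region, which should eliminate the band while preserving FAK expression.

FAK loss will be analyzed separately, including in FRNK-null cells. Protection by E64d and colocalization with LAMP2 would suggest lysosomal degradation, although E64d also inhibits calpains. If FRNK is confirmed, we will test Nrf2 by knockdown, expecting only partial suppression.

For imaging, we will mark adhesions with paxillin and pair the C-terminal antibody with a kinase-region antibody, since C-terminal staining alone would hide replacement of FAK by FRNK.

Many lines do not induce FRNK, and we will map sites if the band requires both FAK and caspases. While we have only blots, we will report a 40 kDa C-terminal immunoreactive band consistent with induced FRNK, with FAK loss and caspase activation as concurrent observations.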